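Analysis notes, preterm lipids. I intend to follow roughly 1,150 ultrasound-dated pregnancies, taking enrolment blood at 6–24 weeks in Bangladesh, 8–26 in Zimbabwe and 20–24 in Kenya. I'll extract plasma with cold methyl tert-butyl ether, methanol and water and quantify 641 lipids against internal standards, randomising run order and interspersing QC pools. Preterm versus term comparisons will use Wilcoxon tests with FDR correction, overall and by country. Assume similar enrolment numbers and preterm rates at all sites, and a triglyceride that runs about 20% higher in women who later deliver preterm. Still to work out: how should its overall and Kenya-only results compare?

The Wilcoxon test compares ranks, so its power depends on group sizes and on the shift relative to the spread between women. Pooling triples the numbers, raising the test statistic about 1.7-fold if the spread is unchanged.

Triglycerides climb during pregnancy, so could the wide sampling windows distort the pooled result? Bias would require women who deliver preterm to be sampled systematically earlier or later. Nothing in the design suggests that, and similar preterm rates mean that Kenya's later samples enter both groups in equal proportion. Timing therefore mainly adds noise. As rough estimates, a between-woman SD of 0.45 on the natural log scale and a timing contribution of 0.2 combine to about 0.49. That costs around a tenth of the statistic, far less than pooling gains.

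Assuming for illustration that 15% deliver preterm, I would have about 170 cases overall and 57 in Kenya. A 20% shift then gives a z of roughly 4.4 overall and 2.8 in Kenya, or p values of the order of 0.00001 and 0.005.

I expect about the same 20% elevation in both analyses, with considerably stronger evidence overall. The pooled result should probably survive FDR correction across 641 lipids, while the Kenya-only result may well be nominally significant yet miss the corrected threshold. Such a miss would reflect the smaller sample and would not imply that the association is absent in Kenya.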